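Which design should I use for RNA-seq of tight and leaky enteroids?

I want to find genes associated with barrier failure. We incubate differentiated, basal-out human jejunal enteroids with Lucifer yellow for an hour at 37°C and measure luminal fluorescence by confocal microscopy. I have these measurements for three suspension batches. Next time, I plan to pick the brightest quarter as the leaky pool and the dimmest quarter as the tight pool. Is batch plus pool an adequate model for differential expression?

The model is reasonable, but your labels may be reversed. These enteroids can actively secrete Lucifer yellow into the lumen, most likely through apical BCRP, where good junctions keep it concentrated. Your dim pool could mix leaky, immature and weakly transporting enteroids, yielding genes that mostly reflect differentiation.

Define the pools by how well they hold dye:

1. Set aside small, round, thin-walled structures, and preload the rest with 100 µM dye at 37°C for roughly 30 minutes.
2. Record R, luminal over nearby bath intensity, for 90 minutes in calcium-containing medium. Divide each value by R at the end of loading.
3. Treat a sister well for 30 minutes with more EDTA than there are divalent cations. Its lumens should fade toward bath level. Using a sister well keeps EDTA effects out of your RNA.
4. Choose a retention threshold separating that well from untreated enteroids. Pool retainers as tight and those losing dye as leaky, leaving out ambiguous nonloaders.

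The evidence is sparse and inconsistent across laboratories, so demonstrate accumulation and EDTA release in your line before paying for sequencing.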